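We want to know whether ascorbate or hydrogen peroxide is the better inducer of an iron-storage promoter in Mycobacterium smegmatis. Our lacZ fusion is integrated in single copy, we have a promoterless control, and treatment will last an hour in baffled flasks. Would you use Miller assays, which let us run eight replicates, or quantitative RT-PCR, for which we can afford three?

**Best answer**

People often worry that stress changes plasmid copy number, but your fusion is integrated.

The weak point is that one of your options needs the stressed cells to build and preserve a protein for you. A treatment that alters this work alters the signal, whatever is happening to the process you care about. In mammalian cells, for example, removing the cofactors CBP and p300 can increase an introduced protein's abundance, possibly disguising its weakened binding to chromosomes.

There the distortion is upward, whereas with LacZ and oxidants it is known to go downward. If peroxide costs you more active enzyme than ascorbate does, ascorbate could win while inducing less transcription. Eight replicates would only make you surer of the wrong answer.

Choose RT-PCR. Both agents can lower β-galactosidase activity, probably by oxidative inactivation, so each may have its induction understated by a different margin. Your promoterless strain has hardly any enzyme to lose, and solvent and survival controls are equally uninformative. Measure lacZ and the native transcript in three independent cultures, against 16S rRNA if it holds steady.

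Should you want Miller assays later, first confirm that each dose leaves preformed enzyme intact over an hour, and that an unregulated fusion keeps its ratio of activity to mRNA.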